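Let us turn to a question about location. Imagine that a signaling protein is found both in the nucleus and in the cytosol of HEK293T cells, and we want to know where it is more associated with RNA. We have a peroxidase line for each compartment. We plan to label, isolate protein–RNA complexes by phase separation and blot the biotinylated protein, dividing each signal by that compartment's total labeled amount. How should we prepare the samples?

Notice that each compartment supplies only part of the protein, and faint bands make unreliable ratios. Habitual UV costs you signal here. In these cells, formaldehyde recovers much more than 400 mJ/cm² at 254 nm, works in both compartments, remains RNase-dependent and leaves out H3 and actin.

So label for 1 minute, fix with 0.1% formaldehyde for 10 minutes at room temperature, and quench with 125 mM glycine for 5 minutes. Include no-RNase controls. Any claim of direct contact will need UV and an uncrosslinked control, but for comparing association, fix both lines with formaldehyde.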